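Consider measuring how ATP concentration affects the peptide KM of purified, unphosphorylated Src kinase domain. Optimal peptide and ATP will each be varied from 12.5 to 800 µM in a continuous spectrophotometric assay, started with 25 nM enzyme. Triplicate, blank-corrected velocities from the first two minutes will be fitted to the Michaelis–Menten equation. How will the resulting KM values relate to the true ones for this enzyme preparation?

In the usual continuous assay, pyruvate kinase and lactate dehydrogenase couple ADP production to NADH loss at 340 nm. The signal therefore reports any ADP, whatever its source. Contaminating ADP is consumed before Src is added, and peptide-independent ATP hydrolysis is slow relative to turnover of an optimal peptide and is removed by a no-peptide blank. With coupling enzymes in the usual excess, a kinase that did not phosphorylate the peptide would give essentially no corrected slope.

Autophosphorylation could contribute only about 25 nM ADP per site, which is invisible directly. It could matter indirectly if high ATP converted Src to a form with different kinetics, making peptide KM appear to depend on ATP. That would require a substantial fraction of the enzyme to change within two minutes. Activation-loop phosphorylation is intermolecular, however, and is slow at 25 nM, with micromolar peptide competing for the active sites. Little conversion is expected, and a significant amount would tend to show as accelerating traces. Without true coupling between the sites, peptide KM should thus show little ATP dependence from this cause.

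Peptide depletion is another possible bias, since ATP is regenerated but peptide is not. Taking rough values of a few turnovers per second and a KM near 100 µM, about 10 to 15% of the peptide would be consumed at the lowest concentrations. The average rate there would fall by about half that proportion, inflating KM by roughly 10% or less, which is too little to create a severalfold trend.

The fitted values should be good estimates of the true KM values for this unphosphorylated kinase domain under the assay conditions. Each is an apparent KM at its particular co-substrate concentration, as the experiment intends, and a global two-substrate fit will give the limiting constants. A clear shift with ATP can be read as real kinetic behaviour, although KM need not equal the binding dissociation constant.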